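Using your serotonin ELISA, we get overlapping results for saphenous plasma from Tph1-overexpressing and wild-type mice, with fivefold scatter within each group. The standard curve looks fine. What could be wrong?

The likeliest problem is platelet serotonin released during sampling. Platelets hold nearly all the serotonin in blood, and saphenous blood runs over a wound and skin, activating them to a different degree in every bleed. That can easily produce fivefold scatter with a perfect standard curve.

I would work through these in order:

- Collection may be activating platelets. Use free-flowing blood without squeezing, mix immediately with EDTA, and reject slow, clotted or hemolyzed draws. At the endpoint, draw gently from the vena cava into anticoagulant with about 1 µM prostaglandin E1.
- Platelets may remain in the plasma. Within 30 minutes, spin at about 2,000 g for 10 minutes at room temperature, take the upper plasma, and respin at 10,000 g for 5 minutes. Do this before freezing, because respinning cannot rescue samples once platelets have lysed.
- Samples may be outside the working range or show matrix interference. Check serial dilution and spike recovery, aiming for 80 to 120 percent, and adjust the dilution accordingly.
- The true difference may be small, since platelets, liver and lung clear free serotonin rapidly. Confirm overexpression and serotonin content in the target tissue.

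The quickest check is to compare saphenous and careful terminal samples from three or four mice per genotype, in duplicate on one plate. Lower, tighter terminal values implicate collection, and platelet factor 4 rising with serotonin supports that. If duplicates disagree by more than about 15 percent, look first at pipetting, washing and any acylation step.

If you need repeated sampling, whole-blood serotonin normalized to platelet count is much more robust, though the kit needs validating for that matrix. A 24-hour urine is another good option, particularly if platelet stores are saturated. If your Tph1 source is a liver tumor, urinary serotonin can rise while 5-HIAA barely changes. This varies between models, so pilot both relative to creatinine against your controls.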